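Can repetition rescue a faulty correction? Users of quartz crystal sensors divide energy loss by frequency shift to remove the effect of particle number. For tethered particles, the two don't grow in proportion, so heavier binding lowers the ratio however often it is measured. A misbehaving denominator gives reproducible errors.

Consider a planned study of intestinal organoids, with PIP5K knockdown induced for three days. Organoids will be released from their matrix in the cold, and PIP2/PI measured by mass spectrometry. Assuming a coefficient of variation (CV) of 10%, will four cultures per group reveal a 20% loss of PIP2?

PI should cancel cell number as frequency should cancel particle number. However, PIP5Kα/γ knockdown can lower PI in a viable epithelial line. If organoids behave similarly, a real loss could pass for compensation. The sensor's bias follows a curve that can be fitted, but no such curve is known here.

First run a pilot comparing PI, against its internal standard and cell count, in matched cultures. Unless PI proves stable, size the study using an independent normaliser. Detecting a fractional change d takes about 16 × (CV/d)² replicates, so a CV of 30% would demand 36 per group. If that is unaffordable, leave the knockdown's effect undetermined and schedule a 30-minute inhibitor dose series, testing PI there too.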